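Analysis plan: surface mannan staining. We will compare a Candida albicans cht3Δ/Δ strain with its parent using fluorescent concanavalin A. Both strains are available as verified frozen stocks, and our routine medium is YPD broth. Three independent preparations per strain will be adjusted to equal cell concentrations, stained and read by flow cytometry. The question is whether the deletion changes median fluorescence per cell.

Both strains will grow on Winge agar (0.3% yeast extract, 0.2% glucose, 2% agar) at 30°C for 24 hours, then for 14 hours after restreaking on fresh plates. We will harvest directly into PBS and wash, with no broth step. In YPD broth, mutant cells remain joined, lowering counts and inflating fluorescence per event. Because evidence for separation on this agar is limited, we will confirm microscopically that both strains consist mostly of single cells and budding pairs. Conclusions will apply to this medium and growth phase only.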